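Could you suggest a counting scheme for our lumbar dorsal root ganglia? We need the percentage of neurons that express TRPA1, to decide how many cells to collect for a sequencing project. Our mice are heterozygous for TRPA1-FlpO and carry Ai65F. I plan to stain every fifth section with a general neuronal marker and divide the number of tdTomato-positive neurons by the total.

Measure TRPA1 independently in red and unlabeled neurons alike, using transcript probes or responses to 100 µM allyl isothiocyanate, ideally in intact ganglia. Your cross misses most responsive neurons in dorsal root ganglia, despite excellent coverage in intact vagal ganglia. Red cells are usually real responders, but counting only them would put your estimate several times too low. Changing to the FLTG reporter leaves labeling sparse, and doubling the driver has yet to prove useful. Divide assay-positive neurons of either color status by all neurons tested, and plan your sequencing around that fraction.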